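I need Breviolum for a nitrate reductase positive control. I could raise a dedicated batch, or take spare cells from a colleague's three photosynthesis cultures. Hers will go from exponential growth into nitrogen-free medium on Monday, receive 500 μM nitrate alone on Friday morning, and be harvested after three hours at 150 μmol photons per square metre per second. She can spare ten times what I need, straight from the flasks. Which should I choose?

Leftovers usually raise the question of having enough material, but a tenfold surplus answers it.

I would, though, be trusting a sample to be rich in an enzyme because it is being fed the substrate. That can fail once cells have settled into constant supply, possibly because a small pool then meets their needs. Breviolum maintained on nitrate can give a blank lane on a perfectly good blot.

That problem belongs to steady, replete growth, and her cells won't be in it. Monday to Friday gives them four days of depletion, followed by three illuminated hours with nitrate and no ammonium. Those are conditions under which the protein accumulates strongly, so a dedicated batch would gain me nothing. I'll collect her spare cells at Friday's harvest and extract them as usual.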